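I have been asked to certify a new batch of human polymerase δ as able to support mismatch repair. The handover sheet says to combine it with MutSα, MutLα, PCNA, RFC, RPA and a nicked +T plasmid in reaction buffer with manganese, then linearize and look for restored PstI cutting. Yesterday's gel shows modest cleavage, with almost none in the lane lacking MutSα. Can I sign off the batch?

The extra T sits in a PstI site with active MutLα present. PstI can nick the insertion-free strand, so a nearby MutLα nick opposite could make even dead polymerase pass. I'll omit only polymerase, keep MutSα and everything else, and subtract that tube's percent cleaved from the complete reaction's.

I won't subtract the MutSα-free lane. It misses those nicks and could overstate strand displacement, although suppression by yeast Msh2-Msh6 may not carry over to human proteins. For mispair dependence, I'll use the human counterpart of binding-defective yeast Msh2-Msh6(F337A).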